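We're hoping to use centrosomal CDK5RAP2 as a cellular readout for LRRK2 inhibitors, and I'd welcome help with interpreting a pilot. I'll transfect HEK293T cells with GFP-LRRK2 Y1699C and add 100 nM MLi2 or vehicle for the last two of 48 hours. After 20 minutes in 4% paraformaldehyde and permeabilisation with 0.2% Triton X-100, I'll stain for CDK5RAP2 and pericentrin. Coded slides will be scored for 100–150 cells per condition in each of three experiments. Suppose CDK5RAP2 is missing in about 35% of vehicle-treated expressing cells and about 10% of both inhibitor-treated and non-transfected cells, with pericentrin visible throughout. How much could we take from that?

You could take this as good pilot evidence that expressing GFP-LRRK2 Y1699C displaces CDK5RAP2 from centrosomes in a kinase-dependent, rapidly reversible way. Provided the three experiments agree, it is a promising inhibitor readout.

The strongest evidence is the return from 35% to the 10% background with MLi2, a potent and selective LRRK2 inhibitor, at a concentration that should largely suppress the kinase. Both groups have expressed the construct for the same time, and two hours of treatment leaves little opportunity for the cell population to change. Visible pericentrin shows that the centrosomes are still present and accessible to antibodies, while coded slides protect against scoring bias.

GFP is a sizeable tag, so it is reasonable to ask whether it causes the displacement. However, the inhibitor-treated cells carry exactly the same fusion. If its bulk or aggregation were displacing CDK5RAP2 independently of kinase activity, the defect should persist with MLi2, and it does not. The tag could conceivably adjust how active the kinase is, but the assay would still report inhibition of that kinase. It therefore does not change the interpretation you need.

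The effect is also comfortably larger than counting noise. With 100–150 cells, the sampling error is roughly four to five percentage points at 35% and about three at 10%, against a difference of 25 points. Show the paired vehicle and MLi2 values for each experiment, and use the three experiments as your replicates.

I would move on to an MLi2 concentration series with the same fixation and coded scoring. Define vehicle-treated expressing cells as zero rescue and the non-transfected background as full rescue, then fit the curve to obtain a cellular IC50 against which to compare other inhibitors.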